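In fission yeast, tagging the spindle motor Pkl1 with 3×GFP prolongs metaphase and shortens the metaphase spindle in meiosis I, the first meiotic division. Yet growth, spore counts and mitotic spindle dynamics look normal. Those usual controls would therefore approve a tag that distorts meiotic measurements.

Pkl1-3×GFP cells also show microtubule protrusions from the anaphase spindle. These are absent in rich-medium mitosis, occasional in mitosis on malt-extract mating medium and essentially universal in meiosis I. How often untagged cells form them on malt extract isn't established.

Two other tagged motors also allow normal growth despite spindle anomalies. With Cut7-GFP, about a tenth of meiosis I spindles collapse and four-spore yield falls slightly, although spindle length dynamics are otherwise normal. Klp2-GFP lengthens the meiosis I metaphase spindle and also alters mitosis.

The likely explanation is that the tags partly inactivate the motors, since cells lacking Pkl1 also form protrusions. Whatever the cause, look for any departure from untagged cells, in the division and medium you will study:

1. Film about 20 tagged and 20 untagged zygotes with the same medium and tubulin marker. A workable setup uses the marker mCherry-Atb2 at 25°C, with image stacks every minute for 180–240 minutes.
2. Compare spindle length and phase duration separately for assembly, the metaphase length plateau and anaphase elongation. This reveals changes that the usual controls miss.
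3. Score protrusions and collapse directly, including in nearby mitotic cells to separate medium from division type. Twenty cells can miss a one-in-ten defect, so score about 100 per strain if such defects matter.

If only the tagged strain is abnormal, try another tag and check it too, or measure only in phases that match the control. If both look abnormal, examine the medium, the marker and whether the feature is normal in meiosis. If neither does, proceed.

For Pkl1-3×GFP, assembly looks normal, so a workable time to measure motor levels is one minute before the plateau. Using sum projections, divide the background-subtracted, integrated GFP signal by the tubulin signal to adjust for microtubule amount. Normal assembly doesn't prove that these levels match the untagged protein's.

Effects aren't established for other tags, other spindle proteins, other media, meiosis II or other organisms, so compare tagged and untagged cells there too. The usual controls suffice when you need only what they measure, such as growth or spore yield. To measure meiotic spindles, validate the tag in meiosis first.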